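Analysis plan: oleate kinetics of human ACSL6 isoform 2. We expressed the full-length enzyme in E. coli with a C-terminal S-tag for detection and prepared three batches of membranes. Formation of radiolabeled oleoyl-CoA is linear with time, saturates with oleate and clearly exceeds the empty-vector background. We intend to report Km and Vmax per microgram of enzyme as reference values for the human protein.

Reference values will come from new constructs with a native C-terminus. A short tag at that end can leave ACSL6 about tenfold less active than an N-terminally tagged form, probably by hindering closure of the catalytic site. Our clean curves cannot exclude this, because a slowed enzyme also gives linear, saturable rates.

1. We will place a hexahistidine tag and short linker before the full-length protein, with a stop codon directly after its last residue.
2. This construct, untagged ACSL6, the existing fusion and empty vector will be expressed in separate cultures.
3. One anti-ACSL6 antibody will quantify all preparations, summing the bands near 70 and 140 kDa.
4. Assays will use about 0.1 mM Triton X-100, ATP titrated within 1–20 mM and conversion below 20%.
5. We will calculate (sample rate − empty-vector rate) / ACSL6 amount and fit each construct independently.

Where parameters disagree, we will report the untagged values. Evidence for the penalty is narrow and varies between laboratories, so these controls will establish whether it applies here.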